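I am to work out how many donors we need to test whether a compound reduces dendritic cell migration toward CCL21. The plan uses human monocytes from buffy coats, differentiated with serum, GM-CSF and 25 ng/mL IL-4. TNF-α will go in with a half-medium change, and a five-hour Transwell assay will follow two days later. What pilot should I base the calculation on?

Before counting donors, I notice that half of one stage's medium survives into the next. An early developmental cue can obstruct a later one, and halving it achieves little if it acts far below its working concentration.

I would be leaving a nominal 12.5 ng/mL of IL-4, when 1 ng/mL is enough to reduce CCR7 during TNF-α maturation. Continued IL-4 weakens migration and T cell stimulation, to a degree that depends on the donor. My controls would already be inhibited, and I would size the experiment around a shrunken response.

So the pilot needs cells matured without IL-4. I'll collect everything, floaters included, wash three times in plenty of cytokine-free RPMI, and replate in RPMI with 10% serum and only GM-CSF (1000 U/mL) and TNF-α (20 ng/mL). Migration after 48 hours in that medium will supply my mean and variance.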